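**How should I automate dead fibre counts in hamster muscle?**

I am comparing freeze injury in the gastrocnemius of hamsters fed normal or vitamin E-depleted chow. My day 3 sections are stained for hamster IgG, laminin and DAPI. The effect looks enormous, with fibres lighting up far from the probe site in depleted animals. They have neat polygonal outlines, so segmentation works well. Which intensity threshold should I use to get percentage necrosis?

**Best answer**

Use a threshold to find permeable fibres, then use morphology to decide which are necrotic. Those neat polygons may be alive. A fibre can admit IgG and reseal, and calling it dead would inflate precisely the diet effect you are testing.

First, get uninjured sections for each diet and use them to set that diet's threshold and expected fibre size. Depletion might alter either at baseline.

Next, image complete cross-sections and stain serial ones with H&E and for embryonic myosin. Choose non-hamster primaries, and run a secondary-only control to check that IgG inside fibres is not appearing in other channels.

Then, with diet concealed, assign these labels:

- A leaky fibre is positive but normally sized and shaped, with peripheral nuclei and no infiltrate around it.
- A necrotic fibre is positive, ringed or penetrated by infiltrating cells, and often small or distorted.
- An undamaged fibre is negative and looks normal.
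- Regenerating fibres and unclear cases each get their own column.

Adding dystrophin or nNOS will not shortcut this, because both can move inside fibres that apparently recover.

For every hamster, divide the necrotic count by the section's total fibre count and multiply by 100. Repeat for leaky fibres. Also give the infiltrated lesion's area and its density of necrotic fibres, since leakiness can accompany a real excess of necrosis. Remember that slow clearance raises that density too.

Finally, collect more animals around day 6 and look where the bright polygons were. If they survived, you should find full-sized, unstained fibres with peripheral nuclei and a dystrophin rim. If they died, expect small fibres with central nuclei and embryonic myosin. Fading IgG alone cannot tell you which happened, and neither can an earlier harvest.

That follow-up matters because the supporting evidence is slim, comes from mice with reduced autophagy, and may not carry over to your hamsters.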